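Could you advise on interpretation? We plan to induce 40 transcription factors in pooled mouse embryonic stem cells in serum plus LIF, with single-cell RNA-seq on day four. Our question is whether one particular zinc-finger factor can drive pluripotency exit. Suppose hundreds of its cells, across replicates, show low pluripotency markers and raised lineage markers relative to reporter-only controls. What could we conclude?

A lone late sample invites caution, because turnover can erase an early response. In these pools, potent factors act within a day, and their cells then die or are outgrown. That produces missed hits and distorted rankings, so it matters when you interpret an absence or compare strengths.

You would be interpreting a positive result for one factor. Many of its cells may well have been lost, but that cannot undo the change seen in the hundreds you recovered. Keep day four, make the usual comparison with controls, and conclude that this factor can drive cells out of pluripotency under your conditions.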